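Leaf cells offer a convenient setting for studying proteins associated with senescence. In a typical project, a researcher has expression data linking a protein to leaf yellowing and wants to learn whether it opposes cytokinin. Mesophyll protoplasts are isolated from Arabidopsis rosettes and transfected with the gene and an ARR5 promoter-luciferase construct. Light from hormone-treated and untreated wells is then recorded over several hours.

The customary approach rests cells overnight and relies on the reporter alone, which can leave almost no response to inhibit. In suspension-culture protoplasts, waiting raises basal luciferase and masks induction, and endogenous B-type regulators appear limiting. Instead, co-transfect about 1 µg ARR2 plasmid per 200,000 cells, begin readings at six hours and add zeatin at seven. Compare the integrated zeatin-minus-mock signal with and without the candidate. These conditions are not established for mesophyll, so first vary the starting time and ARR2 dose, choosing the largest response relative to replicate scatter.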